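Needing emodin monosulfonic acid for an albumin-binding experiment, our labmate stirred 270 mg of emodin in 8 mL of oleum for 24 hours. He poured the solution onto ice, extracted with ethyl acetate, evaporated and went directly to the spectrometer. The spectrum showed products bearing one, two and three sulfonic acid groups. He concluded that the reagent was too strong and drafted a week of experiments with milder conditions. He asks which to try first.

He should first return to the flask he already has, because selectivity in this preparation can be gained after the reaction. Without excess sulfur trioxide, emodin's additional sulfonic acid groups are readily lost. Both the doubly and triply substituted products vanish in roughly three hours in acetonitrile/hexane, without heating, and essentially one monosulfonic acid is left. His spectrum caught the mixture before that happened.

He should stir the whole residue in those solvents at room temperature. It should not be neutralized or thoroughly dried beforehand, since traces of acid and water may be responsible, although that explanation is unproven. Spectra at the start, one hour and three hours should cover both layers and any precipitate. Comparing integrals per proton with an internal standard will show whether product is accumulating, while returning emodin would mean the loss has gone too far.

Once the polysulfonated peaks have cleared, he can run a silica column in 10:1 ethyl acetate/ethanol and establish the substitution site by two-dimensional NMR. The week of screening will probably be unnecessary.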